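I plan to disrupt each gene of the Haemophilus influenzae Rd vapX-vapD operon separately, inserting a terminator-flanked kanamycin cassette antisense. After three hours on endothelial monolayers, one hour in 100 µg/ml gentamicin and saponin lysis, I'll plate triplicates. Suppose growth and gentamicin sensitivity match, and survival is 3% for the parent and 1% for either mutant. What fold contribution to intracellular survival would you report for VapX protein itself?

Your numbers give a threefold drop for each mutant, so the question is what each strain has actually lost. For every million bacteria added, you would recover roughly 30,000 parent and 10,000 mutant colonies, which is easy to count with dilution. Matching growth and gentamicin sensitivity make a simple fitness or killing artefact unlikely.

The larger concern is that vapX lies upstream of vapD on a shared transcript. A terminator-flanked cassette in vapX will stop transcription before it reaches vapD, and the antisense kanamycin promoter cannot replace it. Even if a rough 1 to 10% of transcripts leaked through, VapD would fall ten- to a hundredfold. Protein inherited from before the disruption cannot help, since the twenty or more doublings needed to grow a colony dilute it about a millionfold. Your vapX mutant will therefore probably lack both proteins.

Now compare the effects. Losing VapD alone takes survival from 3% to 1%, and losing VapX as well leaves it at 1%. Polarity could thus account for the whole vapX phenotype. Normal growth fits this too, because VapX is the presumed antitoxin, and removing it while VapD was still made would be expected to impair growth. The vapD insertion could likewise affect a neighbour, but that requires a further cotranscribed gene that matters for survival, which is much less likely at the end of a two-gene operon.

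I would report no fold contribution for VapX itself. Report that either insertion lowers recovery threefold, consistent with loss of VapD in both. This also does not show that VapX is dispensable, since its role may only appear when VapD is present. Measure vapD transcript in the vapX mutant and complement with vapX, vapD and both. I expect vapX alone to leave survival near 1%. Isolating its role requires an in-frame deletion that preserves vapD expression, ideally with an inducible vapX copy in case the deletion is toxic.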